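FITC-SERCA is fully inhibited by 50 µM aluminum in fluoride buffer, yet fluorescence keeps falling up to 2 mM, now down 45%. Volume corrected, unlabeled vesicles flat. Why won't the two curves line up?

The extra dimming is probably a dye effect after the pump has saturated. Millimolar aluminum in fluoride can quench FITC nonspecifically, though the mechanism is uncertain. Aluminum stocks are also acidic, and fluorescein dims on acidification. Excess aluminum can exhaust the fluoride, precipitate and aggregate vesicles too. Unlabeled vesicles have no dye to report these losses.

Repeat the titration in fluoride buffer with free fluorescein and denatured labeled vesicles, measuring pH. Dimming in either means interference. If pH falls, use 50 to 100 mM MOPS and match pH across samples. If free dye stays steady, check for aggregation by turbidity at 600 nm.

For the real comparison, use 0 to 100 µM aluminum with matched fluoride and incubation times, since binding is slow. If the controls dim even there, follow aluminum binding by inhibition alone. Don't subtract the quenching, since free and bound dye may respond differently. FITC itself blocks ATP binding, so assay labeled pumps with acetyl phosphate, as ATPase activity mostly reports the unlabeled fraction.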